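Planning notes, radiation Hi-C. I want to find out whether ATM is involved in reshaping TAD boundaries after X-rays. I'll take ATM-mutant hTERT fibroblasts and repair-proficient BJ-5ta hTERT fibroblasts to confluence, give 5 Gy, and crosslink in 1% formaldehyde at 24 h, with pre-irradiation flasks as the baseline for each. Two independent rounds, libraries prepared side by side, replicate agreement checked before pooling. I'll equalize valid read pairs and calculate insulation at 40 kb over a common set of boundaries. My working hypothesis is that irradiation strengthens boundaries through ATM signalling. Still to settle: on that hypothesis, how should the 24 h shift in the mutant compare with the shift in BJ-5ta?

Let's draw two arrows, one per cell line, each running from its own baseline to 24 h. We are comparing the lengths of those arrows, so a simple difference in starting insulation subtracts out. Because we score a common set of boundaries at equal read depth, changes in which boundaries get called cannot manufacture a shift.

What else could separate the arrows? First, ATM controls checkpoints, so irradiated BJ-5ta cells could arrest while mutant cells continue cycling, and cell-cycle stage affects insulation. That would need a substantial fraction of cells to be dividing. At confluence, these contact-inhibited fibroblasts should be mostly in G0/G1, so we expect little contribution, and the same reasoning makes pre-irradiation flasks a reasonable baseline.

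Second, the mutant will retain more unrepaired breaks, which might alter contacts directly or signal through DNA-PK and ATR. Roughly, 5 Gy produces 150 to 200 double-strand breaks per cell, and most are repaired within a day even without ATM. A few dozen remaining breaks, at different positions in each cell, should barely affect an average over thousands of boundaries. Backup signalling could leave a partial response, but if it fully replaced ATM, our hypothesis of ATM dependence would be wrong.

Third, the lines are not isogenic. Their backgrounds could influence the size of the response, which limits how firmly we can attribute a difference to ATM, but gives us no reason to change the prediction.

On our hypothesis, then, BJ-5ta should show stronger boundaries at 24 h, meaning fewer contacts across them and deeper insulation minima, while the mutant should show a clearly smaller shift or none. Seeing that in both rounds would support ATM involvement, and an ATM inhibitor in BJ-5ta would then tighten the attribution. Equal strengthening in both lines would argue against a requirement for ATM.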